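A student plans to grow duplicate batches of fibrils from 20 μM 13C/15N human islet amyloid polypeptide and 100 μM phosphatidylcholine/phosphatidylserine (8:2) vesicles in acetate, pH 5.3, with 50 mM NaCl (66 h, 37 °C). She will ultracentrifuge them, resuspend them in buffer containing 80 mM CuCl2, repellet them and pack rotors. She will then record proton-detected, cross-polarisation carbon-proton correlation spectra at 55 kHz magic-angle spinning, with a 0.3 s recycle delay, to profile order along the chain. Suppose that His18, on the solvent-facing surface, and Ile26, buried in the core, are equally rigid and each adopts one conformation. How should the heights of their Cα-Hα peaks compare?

My starting point is that cross-polarisation depends on dipolar coupling, so two equally rigid, singly populated Cα-Hα pairs should give roughly similar peaks, provided they also relax similarly. That makes me look at the copper. It shortens proton T1 to permit the 0.3 s recycle delay, but it also speeds transverse and rotating-frame relaxation, with an inverse sixth-power dependence on distance.

Would it treat both sites alike? An exposed histidine imidazole is a good Cu(II) ligand, whereas a buried isoleucine offers neither a binding site nor close access. At pH 5.3 much of the histidine starts out protonated, and acetate and phosphatidylserine compete for copper. However, 80 mM is an enormous excess and binding can displace the proton, so I still expect substantial occupancy at His18.

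Bound copper would sit roughly 4 to 6 Å from that Hα. If Ile26 were, for illustration, twice as far from its nearest copper, its paramagnetic relaxation would be about 64 times weaker. His18 would lose signal during the transfers and broaden during detection, and spinning at 55 kHz would not remove this relaxation. Faster recovery near copper could favour His18 a little, but proton spin diffusion shares that benefit while the broadening stays local.

I therefore expect the His18 peak to be much lower than that of Ile26, possibly undetectable, despite their equal rigidity. It could easily be misread as local disorder. To profile order, she should record a copper-free sample with a recycle delay long enough for full recovery.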